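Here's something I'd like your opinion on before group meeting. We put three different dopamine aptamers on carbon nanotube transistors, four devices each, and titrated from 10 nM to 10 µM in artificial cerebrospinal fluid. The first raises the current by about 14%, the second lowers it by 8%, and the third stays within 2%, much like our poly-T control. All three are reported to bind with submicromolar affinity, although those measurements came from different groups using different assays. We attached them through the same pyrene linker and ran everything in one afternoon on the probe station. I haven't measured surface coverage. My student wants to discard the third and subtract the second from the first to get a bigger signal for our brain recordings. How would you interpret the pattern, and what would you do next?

The pattern is plausible for three working aptamers. Nanotubes sense charge rearrangement near their surface, so different folds can raise the current, lower it or barely change it, regardless of affinity. The third could also be poorly attached or unable to bind in your fluid, and those published affinities cannot tell you which.

I would keep the third for now and test the subtraction before adopting it. It gives about 22% and can cancel shared drift, but equal, independent noise grows by a factor of 1.4, leaving only about 10% better signal to noise than the first alone.

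- Compare transfer curves and convert responses to gate voltage shifts, confirming that all devices operate on the same branch.
- Repeat all three at 35, 37 and 39 °C, each against a blank at that temperature. Warming changes the unbound fold, which can reveal, silence or reverse some aptamers' signals. Yours may not change, but the subtraction needs the signs to stay opposite.
- Check that the first two have similar useful concentration ranges and kinetics, then calibrate their difference at 37 °C.
- Challenge both with pH changes, ascorbate, DOPAC and norepinephrine. Subtraction amplifies any interference that moves them oppositely. Make dopamine fresh, since it oxidizes quickly.
- If the third stays flat and you want to rescue it, check coverage with a labeled complementary strand, then binding in your fluid by calorimetry. If both are normal, it is a poor transducer under your recording conditions.

Use the pair if it improves the detection limit during a long recording. Otherwise, use the best responder at 37 °C against a scrambled reference. The third is a risky reference because it may still bind dopamine.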